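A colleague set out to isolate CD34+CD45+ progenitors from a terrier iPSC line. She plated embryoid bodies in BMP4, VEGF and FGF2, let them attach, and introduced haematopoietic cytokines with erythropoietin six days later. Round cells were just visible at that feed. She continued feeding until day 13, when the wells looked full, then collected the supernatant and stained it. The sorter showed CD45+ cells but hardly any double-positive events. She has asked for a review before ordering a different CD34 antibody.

The telling detail is that round cells were already visible at the day 6 feed. Their first appearance marks the brief period when this system contains CD34+CD45+ progenitors, roughly days 6–7. By day 9 the population can be absent while CD45+ cells persist, and the floating cells that accumulate afterwards become overwhelmingly erythroid. Her result is therefore what a working antibody could show on day 13.

She should repeat the culture with her present reagents and aim to sort on day 7, about a day after round cells emerge. It is prudent to spin down and return floating cells at the day 6 feed, and to include the gently dissociated adherent layer at harvest, although neither is a tested optimisation.

Because the evidence for this timing is narrow, she should also stain one well each day from day 5 through day 9. The earliest wells will help check the antibody, as they should contain CD34+ endothelial-like cells. If the day 7 harvest is small, the remedy is a larger number of wells.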